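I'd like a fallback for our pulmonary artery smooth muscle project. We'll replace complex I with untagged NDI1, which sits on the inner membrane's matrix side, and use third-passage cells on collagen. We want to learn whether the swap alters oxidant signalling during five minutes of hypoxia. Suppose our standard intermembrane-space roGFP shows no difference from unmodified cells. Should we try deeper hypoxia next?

Before changing the stimulus, notice that a membrane separates your new component from your detector. By-products are released where an enzyme works, and a sensor next door reports only what arrives. Two quite different sources can therefore give matching traces, however hard you drive them.

Your detector could be missing a change around NDI1, leaving you to report that the swap is neutral. In carotid body glomus cells from mice, the intermembrane response looks normal with NDI1, although matrix oxidants rise during hypoxia when they would ordinarily fall. The probable reason is that reduced ubiquinone builds up, so NDI1 sheds electrons to oxygen. Those cells are unusually oxygen-sensitive, so the direction in muscle needs its own test.

Keep the stimulus and move roGFP to the matrix, since a rescue has to be examined on the side the replacement faces. Record unmodified, complex I-deficient and rescued cells continuously, taking the change in F400/F484 before oxygen returns. Confirm recovery, then check the probe with 0.1 mM hydrogen peroxide. A reversible increase peculiar to NDI1 cells would be the alteration you are looking for.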